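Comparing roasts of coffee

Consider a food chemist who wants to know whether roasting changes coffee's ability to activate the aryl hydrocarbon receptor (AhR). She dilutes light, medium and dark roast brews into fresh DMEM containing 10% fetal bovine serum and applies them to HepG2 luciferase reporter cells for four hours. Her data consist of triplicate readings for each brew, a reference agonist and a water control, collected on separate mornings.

Each reading reflects activation by both coffee and medium. DMEM, even protected from light, can give hundreds of times the signal of phosphate-buffered saline (PBS), and fetal serum erratically suppresses some or almost all of it. Dividing by this inflated, shifting control shrinks and scatters the responses.

She should instead rinse the cells, expose them for four hours in warm PBS, and divide by water-matched PBS controls. She should then repeat in pure adult human serum, reporting each fluid separately because rankings can reverse. As evidence is sparse, she should also measure her own baseline in each fluid.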